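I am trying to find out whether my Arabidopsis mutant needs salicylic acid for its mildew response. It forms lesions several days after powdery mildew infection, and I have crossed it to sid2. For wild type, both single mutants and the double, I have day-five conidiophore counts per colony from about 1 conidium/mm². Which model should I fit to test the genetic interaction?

First reinoculate all four genotypes at about 100 conidia/mm² and count conidiophores per mm² on day seven, retaining necrotic and empty fields. Low doses can postpone lesions beyond day five, so your present counts may contain no resistance for sid2 to suppress. Keep them as the early comparison. The suggested settings have narrow support, so verify that your mutant's lesions precede harvest by about three days. Then fit both mutations and their interaction, with plants as replicates and independent inoculations as blocks. Interpret suppression only if your single mutant shows resistance.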